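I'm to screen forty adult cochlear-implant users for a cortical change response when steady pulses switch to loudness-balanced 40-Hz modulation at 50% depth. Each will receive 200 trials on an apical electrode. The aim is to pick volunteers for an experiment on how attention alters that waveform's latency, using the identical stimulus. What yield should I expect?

Colleagues might fear responses to a loudness step, but the stimuli are balanced. I notice that I'm rejecting candidates for lacking one reaction, which misleads when it stands in for a broader activity. T cells, for instance, can recognise normal cells without making the cytokine TNFα. Likewise, implant users often encode partial-depth modulation without a change response, which inflates thresholds based on it.

But our experiment needs the waveform itself. Someone who encodes the modulation without producing it has no latency for us to measure, and is rightly left out.

I expect only a minority to qualify. I'll run the screen as written and invite those with a clear change response.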